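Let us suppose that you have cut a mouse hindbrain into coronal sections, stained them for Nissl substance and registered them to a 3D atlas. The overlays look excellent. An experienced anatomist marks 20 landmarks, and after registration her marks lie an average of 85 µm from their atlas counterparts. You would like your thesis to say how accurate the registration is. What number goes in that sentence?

First, give both the anatomist and the software a stack whose true mapping you know. Reslice the atlas obliquely at your section spacing, add small rotations, shifts and realistic warps, change the contrast, and save every transform. She marks the same landmarks without seeing those transforms, and the software registers the stack.

Now take three average distances. Her marks against the truth give annotator error. The registration against the truth gives algorithm error. The registration against her marks gives target registration error, or TRE, which is all you had before.

Why bother? TRE includes her placement error. In accurately registered, simulated mouse hindbrain, an expert's error can be about four times the algorithm's, so TRE mostly measures the expert. The evidence for that ratio is narrow, and your anatomist may differ. Asking her to mark twice won't settle it, because a consistent bias repeats itself.

Her error may dominate in your real sections too, although the simulated algorithm error is probably optimistic. So call your 85 µm combined annotator and algorithm error, and print the three simulated figures beside it.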